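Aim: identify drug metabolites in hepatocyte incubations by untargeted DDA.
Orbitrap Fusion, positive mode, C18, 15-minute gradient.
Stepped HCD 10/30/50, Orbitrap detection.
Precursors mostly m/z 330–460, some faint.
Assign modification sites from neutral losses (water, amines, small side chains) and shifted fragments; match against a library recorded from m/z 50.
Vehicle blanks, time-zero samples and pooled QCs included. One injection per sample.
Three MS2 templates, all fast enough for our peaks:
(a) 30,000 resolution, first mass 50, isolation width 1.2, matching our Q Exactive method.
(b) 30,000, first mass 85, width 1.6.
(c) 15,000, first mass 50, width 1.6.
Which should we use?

Your site assignments depend mostly on the top of each spectrum. Losing water, an amine or a small side chain from precursors at m/z 330–460 leaves fragments at roughly 250–440, and for faint metabolites you get one injection in which to collect enough of those ions.

Starting at 50 is attractive because it matches the library and works on your Q Exactive. But first mass also influences the RF settings used to trap and transfer fragments, and settings that accommodate very light ions confine heavy ones less well. The Q Exactive method shows that this compromise is acceptable with that instrument's collision cell and tuning. The Fusion fragments in its ion-routing multipole, so the same number need not give the same transmission. Your most useful fragments would sit at five to nine times a first mass of 50, compared with about three to five times 85. The risk is a respectable-looking spectrum whose weak neutral-loss peaks have disappeared, and both (a) and (c) carry it, although some labs find this loss and others don't. The low collision energy step helps produce large fragments, but cannot make up for failing to retain them.

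Starting at 85 does cost you small amine ions such as m/z 58 and 72. However, the corresponding neutral losses remain visible, because you measure the heavy piece left behind. The library also remains usable over the shared range, although entries dominated by small ions will be less distinctive. That seems the smaller sacrifice, given how you assign sites.

The other differences don't reverse this. A width of 1.6 admits somewhat more interference than 1.2, but tends to help faint precursors and still largely excludes the neighboring isotope of a singly charged ion. Your blanks and time-zero samples will help identify background. Dropping to 15,000 buys speed you don't need, at the expense of separating close fragment masses.

Use (b), and restrict both library and measured spectra to m/z 85 and above when scoring, so that peaks you never acquired don't count against a match.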